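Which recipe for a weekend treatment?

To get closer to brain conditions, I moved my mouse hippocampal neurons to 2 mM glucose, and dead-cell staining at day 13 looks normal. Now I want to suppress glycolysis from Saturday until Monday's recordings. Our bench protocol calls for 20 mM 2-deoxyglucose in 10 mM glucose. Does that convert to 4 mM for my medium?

Best answer: Start with the original 10/20 mM, which can spare survival. Scaling down to 2/4 mM tends to increase death over two days, although you add less drug. Your normal staining only shows that 2 mM glucose is enough while nothing competes with it.

If lower glucose matters, compare 10/20, 5/10 and 2/4 mM over 48 hours, each against wells with identical glucose and mannitol replacing the drug, since the safe boundary is poorly known. Record only from a mixture with verified inhibition and no added death. If neurons die, increase glucose.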